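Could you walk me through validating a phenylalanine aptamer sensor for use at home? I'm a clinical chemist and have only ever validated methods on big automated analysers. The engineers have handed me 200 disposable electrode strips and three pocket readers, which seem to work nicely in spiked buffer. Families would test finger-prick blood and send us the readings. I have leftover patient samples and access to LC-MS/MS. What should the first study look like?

Make the first study a laboratory comparison against LC-MS/MS in real blood, before any family uses it. Your usual validation principles apply, but each strip is single use, so strip variation dominates precision, and spiked buffer says little about whole blood.

Set acceptance limits with the metabolic team beforehand. A reasonable starting point is agreement within 15%, or 20 µmol/L at low levels, concentrating on the decision points of 120, 360 and 600 µmol/L.

Spend 20 strips first on fresh heparinised blood spiked across about 30 to 1,200 µmol/L, and stop if that fails. Otherwise, fix the calibration and use 80 for 40 patient samples in duplicate, 45 for precision (three levels, three readers, five days), and 40 for haematocrit, temperature, short fills and interferents, especially tyrosine and tryptophan. Test a high sample at cool, normal and hot household temperatures, since some aptamers that signal by changing shape lose or reverse their response with temperature, which could make a high level read low. Keep 15 for repeats, and record strip lots.

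Check what your leftovers are, and that you have approval to use them. Plasma won't reveal haematocrit effects, so recombine some with washed red cells. Compare against plasma separated from the tested blood, because dried spots often read lower. Use Passing-Bablok regression and difference plots, and count failed strips.

If it passes, move to supervised finger-prick testing by families, then a home trial alongside routine monitoring. Have them wash and dry their hands, since food and aspartame residues can contaminate the drop.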